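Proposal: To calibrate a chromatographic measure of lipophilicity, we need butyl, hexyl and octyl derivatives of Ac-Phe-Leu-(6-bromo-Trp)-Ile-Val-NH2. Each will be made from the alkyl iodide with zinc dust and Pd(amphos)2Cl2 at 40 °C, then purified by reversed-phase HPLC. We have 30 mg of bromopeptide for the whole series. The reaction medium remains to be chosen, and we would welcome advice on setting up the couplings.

Review: Free amine or acid groups are the customary concern with organozinc reagents, but this peptide has capped ends and carries neither.

More important is that one liquid must do two jobs: dissolve a reluctant substrate and support the catalysis. Choosing for the chemistry alone can leave the substrate as an inaccessible solid, while choosing for dissolving power alone can hinder the reaction. Here the conventional choice, neat DMF, risks the first failure. Peptides this hydrophobic can stall and shed bromine in it, probably because they dissolve poorly, and debrominated material cannot simply be coupled again. Much of the 30 mg could be lost.

The best compromise has to be learned by experiment. For these couplings, DMSO supplies the solubility and is tolerated, yet gives better yields when DMF remains the major component, possibly because DMSO coordinates the metals. I recommend three volumes of dry DMF to two of dry DMSO, with dissolution checked at the intended concentration. Because the ratio is only a starting point, try a small butylation in both 3:2 and 3:1. Make the series in whichever gives more product and less debrominated peptide.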